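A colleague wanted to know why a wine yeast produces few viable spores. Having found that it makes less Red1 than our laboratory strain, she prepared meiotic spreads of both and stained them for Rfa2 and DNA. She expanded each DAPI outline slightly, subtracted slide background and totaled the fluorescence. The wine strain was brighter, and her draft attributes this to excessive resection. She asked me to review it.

That conclusion could mistake aggregated protein for single-stranded DNA. Meiotic spreads can carry large RPA clumps where DAPI is faint, even when breaks cannot be resected. In repair-defective laboratory yeast, less Red1 means more nuclei with clumps. Her expanded outlines would capture them, and subtracting slide background would not help. Whether wine yeast behaves likewise is uncertain, so she should first overlay the two channels.

If clumps are present, she needs rad50S derivatives of both backgrounds to provide breaks without resection. She should set size and DAPI thresholds on those, then score at least 100 Zip1-positive prophase nuclei per strain blind. Clump frequency belongs in one column, and background-subtracted foci and tracks within a tight, unfilled chromatin mask belong in another. Nuclei with clumps stay in the analysis. The controls should fall to about baseline, and the strain difference should tolerate modest threshold changes.

Even then, the claim of longer tracts requires a hotspot Southern blot and a separate measure of break abundance. For now, her draft can claim only brighter staining.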